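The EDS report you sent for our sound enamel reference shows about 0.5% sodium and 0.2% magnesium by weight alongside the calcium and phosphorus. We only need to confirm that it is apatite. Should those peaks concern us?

No, both are normal. Enamel is a carbonated apatite that naturally contains about 0.5% sodium and 0.2% magnesium by weight, so there is no need to clean or replace your reference.

- Check that Ca/P is roughly 1.6 to 1.7 by atoms, or about 2.1 by weight. A little chlorine and carbon is also expected.
- Treat the sodium and magnesium figures as approximate, since they are near the limit of routine EDS.
- EDS shows that the composition fits apatite but cannot establish crystal structure. For known sound enamel, that is usually enough. If you need formal confirmation, use XRD or a quick Raman spectrum, looking for the strong phosphate band near 960 cm⁻¹.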